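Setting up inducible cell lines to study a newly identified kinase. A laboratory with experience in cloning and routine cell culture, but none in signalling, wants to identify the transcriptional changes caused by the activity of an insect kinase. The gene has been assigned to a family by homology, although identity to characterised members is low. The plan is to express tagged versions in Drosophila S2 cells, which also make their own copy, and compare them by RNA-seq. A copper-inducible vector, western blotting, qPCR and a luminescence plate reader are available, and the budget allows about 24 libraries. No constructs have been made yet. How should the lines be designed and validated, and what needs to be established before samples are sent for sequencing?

Make four stable pools: empty vector, wild type and two independent inactive mutants. Before sequencing, establish that wild type is active and both mutants are not, since a distant homologue could tolerate a standard mutation or be a pseudokinase.

Use an AlphaFold model and alignment to choose the residues, changing the catalytic aspartate to asparagine in one and the ATP-site lysine to methionine in another. A divergent kinase can keep substantial activity without that lysine, so also build one or two activation-loop mutants now. Assay the candidates from transient transfections and keep the two well-expressed mutants closest to background. Add a small tag away from the kinase domain. Omit native UTRs so UTR-directed dsRNA can deplete the endogenous copy, and check knockdown by qPCR.

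Titrate copper sulphate from 50 to 500 micromolar, choosing one low dose that gives matched soluble expression and healthy cells. Assay immunoprecipitates with ADP-Glo, trying myelin basic protein, casein or a family substrate. Wild type should clearly exceed empty vector, with both mutants at background. If it doesn't, try moving the tag or other substrates, or check autophosphorylation on Phos-tag gels, and hold off sequencing. A dominant negative effect can't replace this assay, since partly active mutants can cause one too.

Use the 24 libraries for four lines, two induction times (say 8 and 24 hours) and three independently established pools. Give every sample the same copper and dsRNA treatment, since copper itself alters transcription, and save a matching lysate for blotting. Trust changes that separate wild type from both mutants and empty vector. Those shared by all three kinase constructs probably don't require catalysis.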